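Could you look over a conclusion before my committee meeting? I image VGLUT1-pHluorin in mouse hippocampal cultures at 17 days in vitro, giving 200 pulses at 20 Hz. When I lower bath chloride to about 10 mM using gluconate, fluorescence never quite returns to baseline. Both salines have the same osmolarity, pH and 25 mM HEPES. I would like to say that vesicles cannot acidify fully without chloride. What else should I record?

Find out first whether the plateau survives a change of buffering. Once chloride is replaced, final pH becomes sensitive to the buffer captured during endocytosis, probably because proton delivery becomes limited. The same HEPES can thus be harmless in your control and leave a plateau in gluconate.

Record in chloride, gluconate and methanesulfonate, which does not buffer, at both 5 and 25 mM HEPES. Change the bath shortly before each run. Normalise from baseline to the last stimulus and fit an exponential with a free offset.

Then measure acidification apart from retrieval. Perfuse pH 5.25 MES saline rapidly as the train ends, acquire at about 5 Hz, and fit the protected signal's decay. Quench unstimulated boutons to check background and exchange time.

I would expect full recovery in low HEPES or methanesulfonate, with acidification still slow, though the supporting evidence is limited. If you see that, tell your committee that chloride accelerates acidification and that the plateau depends on buffering. If every substitute solution leaves a plateau, check retrieval and free calcium before arguing that chloride is required.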